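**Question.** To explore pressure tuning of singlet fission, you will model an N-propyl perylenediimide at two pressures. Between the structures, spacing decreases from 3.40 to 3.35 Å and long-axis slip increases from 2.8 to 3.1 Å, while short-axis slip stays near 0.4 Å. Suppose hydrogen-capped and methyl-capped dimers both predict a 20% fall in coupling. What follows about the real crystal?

**Model answer.** The two models agree, but share an omission. When reduced models both lack the atoms that reach a neighbouring molecule, their agreement cannot show whether those atoms affect the interaction.

Both caps here lack the part of the propyl chain that overlies the partner's π core. Although it scarcely affects excitation energies, it can alter the coupling up to about twofold, probably through that contact. The change can have opposite signs in similar packings, so the supposed fall could conceal a rise.

No trend is established until the models include at least ethyl groups. Rebuild both dimers with the contacting atoms oriented as in their respective structures, keeping each set of slips and spacing. Check each coupling against full propyl at one affordable level, and use propyl if they disagree. Claim a pressure effect only if it stands well outside the remaining capping error.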